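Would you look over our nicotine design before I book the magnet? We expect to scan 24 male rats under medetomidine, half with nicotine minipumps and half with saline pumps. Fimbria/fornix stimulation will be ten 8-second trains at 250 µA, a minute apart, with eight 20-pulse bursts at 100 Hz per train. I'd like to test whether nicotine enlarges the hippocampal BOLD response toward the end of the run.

Expect about half of these sessions to show a first hippocampal response that lingers, and the others a short one. The lingering kind also has larger late responses, so a lopsided allocation can pass for a nicotine effect.

Have someone blind to the pumps overlay the stimulated-side dorsal hippocampal traces, normalized to initial baseline, and score whether each recovers before the second train. Report both counts per group. Average 100 × (signal / baseline − 1) across trains five to ten, using the 12 seconds before each as baseline. Pool if only one kind occurs or the two closely agree in saline rats. Failing that, test nicotine within one kind and give the pooled test too.

"How much can I trust the narrower test, and what if it leaves me almost no rats?"

It is usable, but it isn't known to get you closer to the truth. You would keep about six per group, and selection can bias it if nicotine changes the pattern. If too few remain, report the counts and pooled estimate, say that the mix could explain any difference, and enlarge the next cohort.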